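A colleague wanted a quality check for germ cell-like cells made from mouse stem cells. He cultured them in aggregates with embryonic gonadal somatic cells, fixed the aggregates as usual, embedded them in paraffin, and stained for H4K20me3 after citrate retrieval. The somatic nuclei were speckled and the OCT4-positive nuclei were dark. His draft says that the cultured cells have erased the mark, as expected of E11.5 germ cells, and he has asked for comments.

The claim of erasure is premature. Real E11.5 germ cells keep H4K20me3 at a clearly reduced level, but routine fixation can make it seem absent. Citrate retrieval alone does not prevent this, and somatic nuclei remain speckled throughout, so neither safeguard supports his reading.

The most useful change is more fixation. He should cut cryosections of new aggregates, wash out the embedding medium, and post-fix on the slide for 30 minutes at 37 °C. It is reasonable to use 4% paraformaldehyde. These sections need no heat retrieval. A parallel slide given ten minutes at room temperature will show whether the darkness depends on preparation. That comparison matters because the behaviour of embryonic cells may not carry over to cultured ones.

He should also dissociate fresh aggregates and dry the cells down in fixative and detergent as nuclear spreads. In each preparation, he can compare the two cell types at one exposure, measuring both entire nuclei and their DAPI-dense regions. The word "erased" belongs in the draft only if the mark is missing from both.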